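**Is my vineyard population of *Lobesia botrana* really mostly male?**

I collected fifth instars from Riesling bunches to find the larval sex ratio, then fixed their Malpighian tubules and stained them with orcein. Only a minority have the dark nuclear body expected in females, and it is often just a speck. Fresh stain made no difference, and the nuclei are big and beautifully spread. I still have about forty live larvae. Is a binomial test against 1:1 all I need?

**Best answer:** Hold off on the test, because your scoring could produce that excess of males by itself. In *L. botrana* females, the W chromosome body is obvious at the third instar, tiny or missing in highly polyploid fifth-instar nuclei, and broken into pieces in adults. Changing the stain will not help.

Your live larvae are the way forward, provided they are an unselected part of the collection. Dissect them and identify testes or ovaries, or let them pupate and sex the pupae. Run your binomial test on those counts.

If you dissect, make coded tubule slides too and read them blind. That will show how often you miss females, which is worth knowing because the stage pattern rests on limited, qualitative observations.

On the old slides, count a speck as female when it recurs across many nuclei. Treat all the others as unsexed, keep them in the denominator, and report positives divided by total as a minimum female fraction. Next generation, collect around the third instar and include independently sexed controls of that age.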